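A gene editor would naturally assume that a guide RNA that fails with Cas9 nuclease will also fail with paired nickases, which cut one DNA strand each. Yet some rejected guides work well in pairs, possibly because the nuclease needs a second cutting domain that the nickases do without.

A heparin analyst might likewise assume that a terminal sugar resisting a glycuronidase carries the sulfate known to block it. Many resist without that sulfate, some probably because the enzyme also favours a sulfate on the adjacent sugar.

Both tests seem to contain a hidden hurdle, which makes their failures ambiguous.

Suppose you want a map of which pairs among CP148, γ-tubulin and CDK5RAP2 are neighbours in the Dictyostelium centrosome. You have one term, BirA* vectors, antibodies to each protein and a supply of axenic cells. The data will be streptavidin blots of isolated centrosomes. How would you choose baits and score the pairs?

This test has a second hurdle too, so real neighbours can fall at it.

| Property sought | Additional hurdle | Wrong conclusion |
|---|---|---|
| Useful nicking | Possibly cutting the other strand | Useless guide |
| Unsulfated position | Probably an adjacent sulfate | Position sulfated |
| Proximity | Accepting biotin | Proteins far apart |

The comparison can't identify the protein at risk. That it is γ-tubulin is a particular fact about Dictyostelium, and a map built from scaffold baits could leave it out.

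Biotin acceptance can overturn a ranking by distance, even for the bait. Put the ligase on γ-tubulin as well as on CP148 (whose band a CDK5RAP2 fusion would mask), and on any other partner that goes missing. Compare with a ligase-only control, and assign bands using antibody strips from the same blot. Score a pair as neighbours on strong, specific labelling in either direction, leaving double negatives open. When γ-tubulin labels both scaffolds strongly and itself weakly, draw both links and note it as a probable poor substrate.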